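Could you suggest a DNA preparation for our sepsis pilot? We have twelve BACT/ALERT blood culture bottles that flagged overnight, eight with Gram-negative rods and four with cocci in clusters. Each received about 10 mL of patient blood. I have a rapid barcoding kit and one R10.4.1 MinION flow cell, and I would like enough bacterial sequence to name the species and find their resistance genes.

Put 1–1.5 mL of untreated broth straight into an inhibitor-removal kit such as QIAamp BiOstic Bacteremia, without removing human cells first. Growth has usually made the DNA mostly bacterial, so host depletion offers only about 1.6 times the useful data and can leave impure extracts that kill pores. If A260/230 is below 2.2 or A260/280 below 1.8, clean with 1.8× AMPure XP beads and remeasure, excluding anything still impure. Barcode 200 ng each and discard human reads computationally. These cutoffs are empirical, so watch pore survival after loading.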